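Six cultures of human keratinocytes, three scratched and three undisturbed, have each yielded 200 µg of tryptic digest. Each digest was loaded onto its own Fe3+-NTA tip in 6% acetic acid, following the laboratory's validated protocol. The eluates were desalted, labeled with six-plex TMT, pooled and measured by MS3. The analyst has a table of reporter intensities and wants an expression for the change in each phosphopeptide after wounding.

Begin with the amount A of one phosphopeptide in one digest. The tip recovers a fraction r, cleanup and labeling preserve a fraction t, and the instrument produces k units of signal per unit of peptide. The reporter intensity is therefore I = A × r × t × k.

Next, ask what determines r. It depends on the loading buffer and on the form of the peptide that meets the resin. Phosphopeptides already carrying TMT can escape Fe3+-NTA or TiO2 under conditions that retain untagged ones. For a pool labeled beforehand, one would load Fe3+-NTA in 0.5% acetic acid, near pH 3, and determine r afresh with labeled material.

Here, however, the tags were attached to the eluates. The resin met unlabeled peptides, for which the protocol was validated, and a later reaction cannot alter earlier binding. The 6% buffer was appropriate, and the established recovery applies.

Now divide the intensity in a scratched channel, s, by that in a control channel, c. Both reporters come from the same scan, so k cancels, leaving Is/Ic = (As/Ac) × (rs/rc) × (ts/tc).

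Because all samples were handled alike, the last two factors should be near one. They will vary somewhat between tips and labeling reactions, which is why normalization and replication are needed. The ordinary analysis follows.

1. Correct the reporters for isotopic impurities, and remove spectra with noise-level signals or heavy interference.
2. Take base-2 logarithms and align the channel medians, assuming that most phosphopeptides are unchanged.
3. For each peptide, subtract the control mean from the scratched mean to obtain d. The fold change is 2^d.
4. Test the differences across replicate cultures, and adjust for multiple testing.

The result estimates the change in phosphopeptide abundance, with no need to repeat the enrichment.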